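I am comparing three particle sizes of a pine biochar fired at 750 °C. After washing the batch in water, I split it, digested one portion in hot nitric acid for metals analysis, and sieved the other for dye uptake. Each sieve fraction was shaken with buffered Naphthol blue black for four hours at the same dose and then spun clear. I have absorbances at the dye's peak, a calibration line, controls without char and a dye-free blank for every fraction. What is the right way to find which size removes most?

Start by subtracting each fraction's own blank from its test readings, since fine and coarse particles can leave different backgrounds. Then use your calibration line to turn the corrected values into remaining concentrations, Cf. Take C0 from the controls without char, and compute removal as 100 × (C0 − Cf)/C0.

Nitric acid would matter if the char in the dye tubes had been oxidized with it. That can release soluble material which appears to associate with dye and displace its absorption band, making a fixed-wavelength reading misleading even after blanking. In your experiment, the acid touched only the portion used for metals analysis. The sieved material saw only water, so the standard calculation is appropriate.

Make sure the readings lie within the calibrated range, then order the fractions by removal, using replicate tubes to judge whether the gaps exceed ordinary scatter. Describe the outcome as removal after four hours. Smaller particles often take up dye faster, so the leader at that time need not have the greatest equilibrium capacity.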